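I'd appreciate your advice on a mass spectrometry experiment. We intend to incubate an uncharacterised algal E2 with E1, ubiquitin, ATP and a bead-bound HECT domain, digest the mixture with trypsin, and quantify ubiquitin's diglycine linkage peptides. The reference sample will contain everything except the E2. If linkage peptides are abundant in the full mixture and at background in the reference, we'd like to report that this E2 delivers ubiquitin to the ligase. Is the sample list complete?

Add a sample containing the E2's catalytic cysteine-to-alanine mutant. Linkage peptides show that chains formed, but not which protein carried the ubiquitin, and your reference lacks the E2's binding surface and contaminants as well as its chemistry. Chains can form when a truncated HECT ligase is given a noncatalytic E2 variant. That is known only from limited work on a human ligase with protozoan proteins, so your algal system may or may not do it.

Before booking instrument time, combine 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP for up to ten minutes at room temperature. Run reduced and nonreduced portions on a gel. An E2 shift seen only without reduction establishes charging.

Then purify the mutant on its own, confirm that it folds, and process wild-type, mutant and no-E2 reactions together, matching the two E2 concentrations. Cross-check with a compatible RING ligase, although a negative there would not prove inactivity.

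Should the mutant also yield chains, withhold the claim and start by trying new preparations or full-length ligase. Report delivery only if the wild type charges and it alone raises linkages above background.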